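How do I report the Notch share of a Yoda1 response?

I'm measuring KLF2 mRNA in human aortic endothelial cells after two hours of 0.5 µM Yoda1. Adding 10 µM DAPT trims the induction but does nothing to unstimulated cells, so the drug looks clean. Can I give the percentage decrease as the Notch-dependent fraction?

No, because DAPT can also blunt the calcium influx that starts the response, by something like 30%. Any calcium-sensitive gene could drop as a result. Your unstimulated wells can't reveal this, as they have no Yoda1-evoked influx to lose. The effect is not well characterised across cell types, so test yours.

Run fura-2 wells on exactly your qPCR dosing schedule. Subtract each baseline, integrate the ratio over one fixed window that includes the sustained signal, and subtract the matching wells without Yoda1. Divide the DAPT area by the vehicle area and take the result from one to get the loss. Don't subtract this from your KLF2 percentage, since the two needn't be proportional.

The most useful addition is 5 µM GI254023X, an ADAM10 inhibitor expected to leave influx alone. Verify that, and confirm that it suppresses cleaved Notch1 at 30 minutes. If KLF2 induction drops too, the pathway is implicated, though naming Notch1 takes a knockdown that also preserves calcium. If only DAPT works, reduced influx is your leading suspect.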